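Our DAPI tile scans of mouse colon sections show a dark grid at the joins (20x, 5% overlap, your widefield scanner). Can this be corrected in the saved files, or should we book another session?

It can usually be corrected, provided you saved the individual tiles, so don't book again yet. The likeliest cause is uneven illumination, which leaves each tile dimmer at its edges. Bleaching of the twice-exposed overlaps is less likely with DAPI. To tell them apart, make a median projection of all the raw tiles. A smooth falloff from the centre indicates shading, while sharp dark strips on the sides already exposed by a neighbouring tile suggest bleaching.

For shading, I would work on copies as follows:

1. Export the unstitched tiles at full bit depth, without automatic contrast scaling. The original scanner file often contains them even if it opens as a mosaic.
2. Estimate the flat field with the BaSiC plugin in Fiji, starting with the default settings. Pool tiles from several sections taken with identical settings, ideally 100 or more, so that crypt patterns average out.
3. Check that the estimated profile is smooth, with no tissue outlines, and apply it to every tile. Any other channels need their own profiles.
4. Restitch with Grid/Collection Stitching and linear blending. Since 5% overlap gives little to align on, start from the recorded stage positions and check for doubled nuclei at the joins.

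If BaSiC struggles, image a uniform fluorescent slide with the same objective and filter, subtract a dark frame from both that reference and your tiles, and divide each tile by the normalised reference.

If you only have the stitched image, background subtraction and local thresholding are often good enough for counting nuclei, but I wouldn't measure intensities from it.

Rescan if you need intensities and have no raw tiles, or if the grid survives correction. Use 10 to 15% overlap, turn on shading correction and save the raw tiles. Cropping to the central part of the camera field also helps. If it was bleaching, lower the excitation and use an adjacent section. Meanwhile, keep the slides cold and dark.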